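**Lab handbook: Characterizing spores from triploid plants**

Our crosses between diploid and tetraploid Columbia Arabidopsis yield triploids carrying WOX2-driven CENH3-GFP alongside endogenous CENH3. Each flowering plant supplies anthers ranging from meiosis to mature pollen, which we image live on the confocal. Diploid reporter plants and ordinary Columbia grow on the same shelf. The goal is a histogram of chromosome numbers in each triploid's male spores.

A green dot in a young spore need not be a centromere. Meiocytes, tetrads and early microspores typically have an autofluorescent dot that lasts until the mid-uninucleate stage, while WOX2-driven labeling appears only in late uninucleate spores.

1. Image successive buds from the diploid reporter and ordinary Columbia under matching conditions. Experience differs among labs, so the timing needs checking here.
2. Identify the stage at which ordinary Columbia has lost its dot and the reporter shows distinct nuclear dots. This guards against both false and unlabeled centromeres.
3. Score only late uninucleate spores, recognized by their large size, vacuole and single decondensed nucleus. Later cells develop doublets, diffuse vegetative labeling and compact generative nuclei, all of which hinder counting.
4. Section optically through each nucleus so that no centromere is missed. Aim for three replicates of 100 or more spores.
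5. Flag unusually large or bright dots, since they probably contain merged centromeres.
6. Plot the triploid counts beside the diploid counts, which reveal routine undercounting. Expect peaks at seven to eight and at five, respectively.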